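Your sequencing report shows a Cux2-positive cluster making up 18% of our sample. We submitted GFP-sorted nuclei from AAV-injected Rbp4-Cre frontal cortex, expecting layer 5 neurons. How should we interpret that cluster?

The cluster most likely represents real intratelencephalic (IT) neurons from layer 2/3 or the upper edge of layer 5. Rbp4-Cre is largely restricted to layer 5 in motor cortex, but can also label some layer 2/3 cells in medial prefrontal cortex, especially ventrally. Prefrontal Cre patterns can differ between labs, and Cux2 alone does not establish a layer, particularly in frontal cortex. I would check these explanations in order:

1. The driver may have labeled these cells, particularly if your sample included infralimbic or dorsal peduncular cortex. Map the cluster to an Allen cortical reference, comparing Cux2, Otof and Calb1 with Rorb, Deptor and Fezf2. Viral transcript levels similar to those in your layer 5 clusters would support true labeling, although detection in nuclei is patchy. The construct must be added to the alignment reference first.

2. GFP-negative nuclei may have passed the sort. Accompanying glia and interneurons would suggest this. Tighten the gate against a negative control and use nuclear-envelope-tethered GFP, since soluble GFP leaks out during isolation.

3. The AAV may express without Cre. Inject a Cre-negative littermate and lower the titer if cells appear.

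4. Doublets or ambient RNA would give mixed markers with unusually high or low counts. Filter and recluster if so.

The quickest independent check is to look for GFP-positive somata above layer 5 in a matching brain, ideally with Cux2 in situ hybridization and a calbindin counterstain to mark layer 2/3. Meanwhile, retain the cluster as "Cux2-positive, provisional IT" and analyze it separately from layer 5.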